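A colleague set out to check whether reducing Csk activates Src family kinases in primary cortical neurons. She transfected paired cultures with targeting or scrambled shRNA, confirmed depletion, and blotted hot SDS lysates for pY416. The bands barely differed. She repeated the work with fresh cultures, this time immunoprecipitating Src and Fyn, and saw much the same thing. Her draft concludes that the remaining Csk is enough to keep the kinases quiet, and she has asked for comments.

The conclusion is premature, because both assays combine kinase from all over the cell. Adaptors bring Csk to the plasma membrane, whereas perinuclear Fyn encounters little of it. A response at the membrane can therefore go unseen, probably because the unchanged pool dilutes it.

She should repeat the experiment and isolate surface-associated kinase. Her SDS lysates cannot be reused, since labeling requires intact cells and recovery requires the unlabeled kinases to stay bound to surface proteins.

1. About two days after transfection, rock paired cultures for 30 minutes at 4°C in PBS containing 0.5 mg/mL sulfo-NHS-biotin.
2. Stop the labeling with two washes of 50 mM glycine in PBS.
3. Collect cells without SDS in 1% Triton X-100, 150 mM NaCl and 20 mM Tris pH 7.5, adding EDTA-free protease and phosphatase inhibitors.
4. Hold on ice for an hour, sonicate, and clear at 5,000 × g for five minutes at 4°C. Set aside an input aliquot.
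5. Bind the remaining supernatant to streptavidin-Sepharose for an hour at 4°C. Wash well with 50 mM Tris, 150 mM NaCl and 2 M urea.
6. Boil beads and inputs in SDS sample buffer containing 100 mM DTT for five minutes. Blot for pY416 on one membrane, using constant proportions and unsaturated loads.
7. Divide pull-down signal by input signal. Divide each knockdown ratio by its scrambled partner's, and run a one-sample t test against one, with replicate numbers set by a pilot.

She should also show the signals separately, looking for a stronger pull-down beside a stable input. Unlabeled cells will reveal background, a cytosolic marker will reveal leakage, and a streptavidin blot will check equal capture. Total Src and Fyn on the beads will help separate phosphorylation from recruitment. L1-CAM and N-cadherin are unsuitable references, because activation can increase their surface abundance.

This assay sees only kinase that remains attached and cannot distinguish Src from Fyn. Support for it rests on one shRNA, with no direct comparison against immunoprecipitation, so a second hairpin would be worthwhile.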